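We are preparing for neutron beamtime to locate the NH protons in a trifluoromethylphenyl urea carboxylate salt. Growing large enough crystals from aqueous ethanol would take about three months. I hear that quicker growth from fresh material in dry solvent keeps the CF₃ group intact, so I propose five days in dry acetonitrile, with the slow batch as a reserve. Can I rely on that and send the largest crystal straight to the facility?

Quick, dry growth is the sensible opening attempt, but its success has to be confirmed for your batch. Left to crystallise for many weeks in aqueous ethanol, one salt of this description converts its aryl CF₃ to COOH. Its crystals are a different compound, and the parent anion becomes undetectable in the liquor by mass spectrometry. Your reserve could go the same way.

Hydrolysis is the most plausible account, so less water and less time ought to help, though they might not prevent conversion altogether. I would proceed as follows.

1. Prepare fresh salt and keep some dry as a reference. Check the purity of any existing solution before using it, and avoid seeds from old aqueous batches.
2. Set up the dry crystallisation early enough to repeat it, and retain the liquor at harvest.
3. Wash a small crystal from the same vial as your large one. Analyse it, the liquor and the reference by high-resolution mass spectrometry with negative electrospray. Treat the reserve batch likewise.
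4. Look for the parent and a new ion 23.998 Da beneath it. Where liquor and crystal disagree, judge by the crystal.
5. Collect X-ray data at home and calculate a map without the group's terminal atoms. CF₃ shows three peaks at 1.33 Å, about 106° apart, or a ring if disordered. Going straight to split fluorines risks fitting them onto oxygens.
6. If the crystal gives the lighter ion, try a planar carboxyl group with an angle near 123°. Its bonds should be about 1.21 and 1.31 Å if protonated, or both 1.25 Å if not. Recheck the charge balance and proton positions, since an extra acid group could alter the very hydrogen bonds you want to study.

Go ahead with the acetonitrile, and ship a crystal only from a vial whose washed crystals prove to retain CF₃.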